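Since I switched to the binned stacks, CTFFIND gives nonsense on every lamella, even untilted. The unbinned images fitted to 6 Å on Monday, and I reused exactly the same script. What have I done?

Almost certainly your script is still giving CTFFIND the unbinned pixel size. It uses the value you supply, so every Thon ring is assigned to the wrong spatial frequency. Multiply that value by the binning factor: 2 Å binned by four becomes 8 Å. The apparent defocus falls with the square of the binning, so a true 4 µm looks like 1 µm at bin 2 and 0.25 µm at bin 4, probably outside your search range.

Check the resolution limits at the same time. The high-resolution limit must be coarser than Nyquist, which is twice the new pixel size. At 4 Å per pixel, for example, try fitting from 30 to 10 Å. Monday's 6 Å is out of reach once the pixels exceed 3 Å, and with heavy binning there may be too few rings left to fit at all, even with the right settings.

The quickest test is to take one untilted image that worked on Monday and run its binned version with the corrected values. The defocus should agree to within roughly 0.1 µm, and the fitted rings should overlie the observed ones in the diagnostic image. Confirm the binning factor by comparing image dimensions with IMOD's header command, since the recorded pixel size isn't always updated.

If it still fails with several rings visible, check which stack you have. An aligned stack may also have been CTF corrected, filtered or padded, any of which can upset the fit. Make sure, too, that CTFFIND isn't treating the tilts as movie frames and averaging them.

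In practice, I'd estimate the CTF on the unbinned, unaligned stacks and use the binned ones for alignment and viewing. Defocus doesn't change with binning, so Monday's values are still good, provided the tilt order and excluded views match. Redo any CTF correction that used the bad fits, and check your other scripts for the same hard-coded pixel size.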